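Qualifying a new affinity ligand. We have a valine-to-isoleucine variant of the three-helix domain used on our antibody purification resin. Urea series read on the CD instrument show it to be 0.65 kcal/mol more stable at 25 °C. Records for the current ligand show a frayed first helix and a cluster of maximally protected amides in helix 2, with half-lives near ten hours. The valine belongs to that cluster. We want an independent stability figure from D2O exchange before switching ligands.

An amide trades its proton for deuterium when the structure around it opens, and the best-protected amides generally wait for complete unfolding. Ellipticity instead adds up all the helices present. The two can give different stability gains when a change firms up a loose helix outside the core. A substitution in our first helix would raise that concern. This one is inside the most protected cluster, so take the CD figure at face value and follow the routine procedure.

1. Predict the slowing from exp(ΔΔG/RT). Here exp(0.65/0.593) is about three, so allow for variant half-lives near 30 hours when reserving the magnet.

2. Keep buffer, acidity and temperature consistent with the urea series, and use equal protein concentrations. Both stability and exchange chemistry depend on the conditions.

3. Compare spectra at two concentrations. Shifting or broadening peaks can reveal association, which would complicate the comparison.

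4. Acquire a starting spectrum, then repeat two-dimensional spectra over 2.5 to 30 hours for the current ligand and 7.5 to 90 hours for the variant. These windows cover enough of each decay to define its rate.

5. Fit single exponentials and divide each intrinsic rate by the fitted rate. The resulting protection factor, PF, removes the chemical influence of neighboring side chains.

6. Repeat at a slightly different pD where stability is unchanged. Constant protection factors support EX2 behavior, which is needed to turn rates into equilibrium energies.

7. Evaluate RT ln(PF_variant/PF_current) across the helix 2 cluster. Leave faster sites out of this average, because they can exchange without the domain unfolding.

8. Enter the mean and its uncertainty beside the CD result. A value consistent with 0.65 kcal/mol is the expected outcome and confirms the gain in global stability.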